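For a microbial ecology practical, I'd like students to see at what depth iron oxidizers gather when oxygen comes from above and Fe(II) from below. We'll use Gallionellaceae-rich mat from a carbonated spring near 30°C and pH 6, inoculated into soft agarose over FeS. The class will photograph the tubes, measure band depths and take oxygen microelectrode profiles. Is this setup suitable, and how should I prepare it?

Your setup suits the job. I would advise differently if you wanted to isolate Gallionellaceae from this mat, since semisolid tubes leave them at less than a tenth of bacterial 16S copies. For that purpose, liquid medium over an FeS-free shelf gives a large majority at high dilution. Your students need to see where cells band, however, and a liquid overlay would largely destroy that pattern. The gel suppresses mixing and holds growth in position.

1. Prepare your usual bicarbonate-buffered mineral medium for iron oxidizers, with enough for replicate tubes and uninoculated controls.
2. Mix FeS suspension with an equal volume of medium, add 1.3% agarose and autoclave. Let a plug set level across the bottom of each upright screw-cap tube.
3. Make a sterile overlay with about 0.15% low-melting agarose, and adjust it to near the spring's pH with filtered carbon dioxide. Once it is lukewarm, add the same depth to every tube, leaving air above.
4. Let the overlay set and stand for about a day so that the gradients begin to develop.
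5. Draw up a little dispersed mat, lower the pipette tip to just above the plug, and dispense steadily while withdrawing it. This seeds the full range of depths.
6. Incubate upright in the dark near 30°C, without shaking. Photograph against a ruler every day or two for two weeks.
7. Measure band depths from the gel surface, and compare them with controls of the same age. Iron also oxidizes chemically, so orange color alone does not demonstrate growth.
8. Take oxygen profiles after the final photographs, then withdraw some band material and look for cells by microscopy.

Have the students describe each band as a mixed community, because its position does not identify its members. Go ahead with the semisolid tubes as you planned.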